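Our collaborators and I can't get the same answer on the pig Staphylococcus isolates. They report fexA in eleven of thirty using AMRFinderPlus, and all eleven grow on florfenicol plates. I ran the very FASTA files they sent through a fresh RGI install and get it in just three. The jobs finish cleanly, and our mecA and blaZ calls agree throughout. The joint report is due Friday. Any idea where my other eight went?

Your eight are most likely among RGI's Loose hits, which it hides by default. CARD sets a bitscore cutoff for each gene, and a real fexA variant can fall just below it while passing AMRFinderPlus. Identical files and matching mecA and blaZ calls make an assembly or installation fault unlikely.

1. Rerun one missing isolate with --include_loose and find fexA in the text output. A Best_Hit_Bitscore just under Pass_Bitscore, with high identity over the full length, settles it. Then rerun all thirty the same way.

2. Ask today for their full AMRFinderPlus table and read the method, identity and coverage columns. If the eight are partial or contig-end hits, RGI's gene prediction may have skipped them. Adding --low_quality allows partial genes, and mapping the reads will show whether the gene is complete.

3. If neither explains it, run BLASTN with the fexA reference against all thirty assemblies. This bypasses both gene prediction and CARD's cutoffs, and takes minutes.

For Friday, provided the alignments hold up, report fexA in eleven of thirty, supported by growth on florfenicol. Give identity and coverage, list the software and database versions, and add a sentence explaining why default RGI found three. Don't import the other Loose hits into the report, as most will be distant relatives with no role in resistance.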